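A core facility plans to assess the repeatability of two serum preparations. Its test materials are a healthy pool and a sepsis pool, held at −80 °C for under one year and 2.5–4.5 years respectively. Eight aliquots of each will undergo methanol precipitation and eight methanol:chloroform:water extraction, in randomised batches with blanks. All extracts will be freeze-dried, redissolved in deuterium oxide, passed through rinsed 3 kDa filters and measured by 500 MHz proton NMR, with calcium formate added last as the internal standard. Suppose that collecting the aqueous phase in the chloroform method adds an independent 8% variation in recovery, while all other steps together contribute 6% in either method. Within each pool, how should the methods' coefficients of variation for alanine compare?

NMR quantifies alanine by comparing the area of its methyl doublet, near 1.48 ppm, with that of a known amount of standard. Because formate is added last here, it cannot correct for material lost during extraction, so any variation in collecting the aqueous phase passes straight into the result. Independent errors combine as variances, which means that the overall coefficient of variation (CV) is approximately the square root of the sum of the squared component CVs.

The sepsis pool's extra years in the freezer might have shifted its alanine concentration. To affect this comparison, however, storage would have to make aliquots of the same pool differ from one another, or deplete alanine until spectral noise mattered. Aliquots of each pool share one history, both methods draw on them, and alanine is a stable, abundant metabolite, typically present at a few hundred micromolar. Any shift would move the pool's mean for both methods and leave their relative repeatability intact.

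Methanol precipitation should therefore give a CV of about 6%, and methanol:chloroform:water extraction a CV of √(6² + 8²) = 10%. With eight aliquots, each observed CV will have a standard error of roughly a quarter of its value, so the measured figures will scatter around these. The expectation is the same in the healthy and sepsis pools: methanol precipitation is more repeatable, with the chloroform method's CV about 1.7 times as large.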